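Falling sucrose preference, a behavioural scientist would assume, means that mice want less sugar. But preference is sucrose's share of all drinking, and an unfamiliar injection can lower it just by increasing water intake, probably through stress.

Similarly, a droplet's spread on a leaf is scored against its diameter before landing. Surfactant can introduce bubbles into pipetted droplets, enlarging that diameter and penalising good spreaders. Both procedures change their own measuring stick.

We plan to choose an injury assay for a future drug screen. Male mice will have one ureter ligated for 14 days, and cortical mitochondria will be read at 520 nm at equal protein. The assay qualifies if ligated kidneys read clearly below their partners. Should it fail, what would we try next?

This criterion also uses a comparator exposed to the procedure, so a sound signal could be cancelled.

| Procedure | Comparator | Misreading |
|---|---|---|
| Injection | Total intake rises | Less reward |
| Surfactant | Diameter rises | Less coverage |
| Ligation | Partner's absorbance falls | Insensitive assay |

After 14 days, the partner kidney's mitochondria can also be substantially impaired. We might reject the assay precisely because it detects trouble on both sides.

Before changing assays, repeat with a new cohort that includes concurrent sham operations. Prepare all three kidney groups together, report absolute absorbance, and estimate the three contrasts with confidence intervals. Let the assay qualify on how well it separates ligated kidneys from sham kidneys.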